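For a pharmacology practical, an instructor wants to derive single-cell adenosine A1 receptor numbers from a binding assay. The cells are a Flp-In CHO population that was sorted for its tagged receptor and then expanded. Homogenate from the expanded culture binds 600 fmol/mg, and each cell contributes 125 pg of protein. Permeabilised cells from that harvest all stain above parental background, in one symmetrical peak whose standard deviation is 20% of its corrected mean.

Most people would divide total sites by cell number and add modest scatter. That misleads when resistance and single-site integration are the only evidence of uniformity, since such pools can hide nonexpressers. This harvest stained as one narrow positive peak, so proceed normally.

Homogenising N cells averaging M receptors releases NM sites and 125N picograms of protein. N cancels in the ratio, and converting units gives M = 0.602 × 600 × 125, about 45,000. Proportional staining preserves relative spread, so use one bell-shaped distribution with that mean and a standard deviation of 9,000.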